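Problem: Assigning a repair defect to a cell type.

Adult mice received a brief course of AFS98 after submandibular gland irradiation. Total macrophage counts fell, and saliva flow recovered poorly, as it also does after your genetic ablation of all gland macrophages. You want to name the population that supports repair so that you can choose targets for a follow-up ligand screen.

Solution: Establish what the antibody removed before choosing targets. Total counts mainly track CD11c+CD206− cells, which are markedly depleted. The fate of CD206+ cells varies between labs, from relative sparing to heavy loss. Compare absolute numbers of each subset per gland against irradiated isotype controls, and confirm with F4/80 and CD163 staining. If CD206+ cells persist, the shared defect implicates CD11c+ cells, although the survivors may be altered and may still contribute. If both populations fall, the experiment cannot separate their roles, so keep ligands from both in your screen.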